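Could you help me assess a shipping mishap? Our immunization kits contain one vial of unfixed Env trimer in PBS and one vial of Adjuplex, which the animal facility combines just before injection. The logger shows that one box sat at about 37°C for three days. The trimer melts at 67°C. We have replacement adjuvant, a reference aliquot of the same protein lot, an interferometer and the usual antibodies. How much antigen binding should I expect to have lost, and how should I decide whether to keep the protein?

Most people would compare the shipped protein with the reference once, expecting a small loss, and that is the right approach here. A trimer this stable generally keeps around nine tenths of its binding after a week in saline at 37°C, so three days should cost little.

Rapid, complete loss is a concern when unfixed Env sits warm in contact with carbomer-lecithin adjuvant, which can erase both apex and CD4-binding-site signals within three days. Your protein spent the journey in its own vial of PBS. The adjuvant never touched it, so you need neither an hourly time course nor cross-linking to answer this question.

1. Write down your acceptance limit before measuring, using the lot's existing specification and the normal variation of your assay.
2. Inspect the shipped vial for precipitate and measure its protein concentration. Dilute it and the reference by the same factor, into the assay's linear range.
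3. Measure both in replicate with a quaternary-specific antibody and with one that recognizes monomer and trimer. Subtract the buffer blank, then calculate retention for each antibody as 100 × shipped response / reference response.
4. Measure an antibody that binds only open forms, and report its response directly beside that of the reference.
5. Run the two samples in neighbouring lanes of a native gel. Look for a trimer band of similar strength, with no new smear or smaller species.

Keep the protein if both retention values meet your limit, open-form binding has not risen appreciably and the gel matches. Trimers vary, so let this comparison make the decision. If it shows a large loss, review the logger and check for other handling problems, such as freezing or a leaking cap. Otherwise, pair the protein with the replacement adjuvant and carry on as planned.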